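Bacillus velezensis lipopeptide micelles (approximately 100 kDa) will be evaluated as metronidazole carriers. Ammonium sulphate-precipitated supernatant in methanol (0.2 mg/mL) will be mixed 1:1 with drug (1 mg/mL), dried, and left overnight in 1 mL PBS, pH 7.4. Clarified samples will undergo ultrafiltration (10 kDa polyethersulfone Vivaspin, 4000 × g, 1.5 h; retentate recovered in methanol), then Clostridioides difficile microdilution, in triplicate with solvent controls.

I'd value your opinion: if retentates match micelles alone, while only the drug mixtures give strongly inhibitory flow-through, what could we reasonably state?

Ultrafiltration binding assays were developed for proteins, which keep their size on dilution. Micelles exist only above their critical concentration and can pass through as monomers. Assuming roughly 0.5–1 mL of each solution was dried, the lipopeptide is at 0.1–0.2 mg/mL, against a rough critical concentration of 0.01–0.03 mg/mL for surfactin-like material in buffer. Most should therefore remain assembled, and methanol, which disrupts micelles, is absent during separation. Nor should the long spin strip out bound drug: without a wash, free drug concentration stays nearly constant while the micelles become more concentrated.

The method also works best when the carrier can bind an appreciable share of the drug. Here metronidazole is in fivefold excess by mass, so even loading at 10% of carrier weight would remove only 2%. The flow-through would be strongly inhibitory either way, leaving the retentate as the informative fraction. That loading would put roughly 10–20 µg of drug there. Recovered in about a millilitre, this is well above typical inhibitory concentrations for C. difficile, roughly 0.25–2 µg/mL. It should shift the endpoint unless the lipopeptides themselves inhibit at comparable dilutions, which the micelle-only series shows directly. Small amounts could still escape twofold dilution steps, but substantial hidden loading is unlikely for a small, neutral, hydrophilic drug with little attraction to a lipid core.

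The reasonable statement is that these micelles showed no detectable retention of active metronidazole under the conditions tested. The drug remained active and passed through the membrane, most likely free in solution, while any retentate activity above solvent controls is attributable to the lipopeptide preparation. The result gives no support for this formulation as a carrier, although it does not exclude minor association or success under other conditions. A numerical loading limit would require a direct drug assay, such as HPLC, corrected for retained liquid.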